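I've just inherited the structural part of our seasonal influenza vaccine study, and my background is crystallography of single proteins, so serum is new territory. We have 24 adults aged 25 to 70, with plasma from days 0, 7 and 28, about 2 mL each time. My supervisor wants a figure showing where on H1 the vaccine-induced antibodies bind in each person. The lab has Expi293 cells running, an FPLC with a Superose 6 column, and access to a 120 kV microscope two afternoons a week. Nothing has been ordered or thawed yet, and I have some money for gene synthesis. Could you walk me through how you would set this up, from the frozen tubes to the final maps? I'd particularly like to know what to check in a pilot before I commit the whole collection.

I'd use negative-stain polyclonal epitope mapping (EMPEM). Order the vaccine-matched H1 ectodomain with a foldon, His tag and Y98F mutation, plus head and stem control Fabs, for Expi293 expression. Add two older H1s your donors probably met, say from 1977 and 1999, since recalled Fabs may bind these stably yet fall off the vaccine HA.

Purify IgG from 0.5 mL plasma on protein G, digest with papain, and remove Fc and intact IgG. Incubate 0.5 mg Fab with 15 µg of each HA separately overnight, run the Superose 6, and stain immediately with uranyl formate at about 20 µg/mL. Collect 100,000 particles, classify in 3D without symmetry, and dock an HA model.

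Pilot three strong ELISA responders of different ages at days 0 and 28 on every HA. Check that HA stays trimeric, controls bind, duplicate preps agree, and Fab binding survives a BLI wash, since weak binders dissociate on the column. Older H1s may add nothing, so keep only those revealing extra boosted sites.

Adults already have H1 antibodies, so show paired maps for each HA and confirm boosting by competition ELISA.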